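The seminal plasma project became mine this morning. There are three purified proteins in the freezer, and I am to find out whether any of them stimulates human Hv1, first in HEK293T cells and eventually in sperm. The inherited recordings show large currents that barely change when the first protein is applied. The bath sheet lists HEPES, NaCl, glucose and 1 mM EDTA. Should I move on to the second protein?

I cannot call the first one negative yet. EDTA by itself lowers the half-activation voltage by around 40 mV in this cell line, and albumin has no further effect once a chelator has done that. Those healthy currents may have had no room left to respond.

I will remake the bath without EDTA or added divalents, keeping pH 7.5 outside and 6.5 in the pipette. A reversible response to 500 µM albumin will tell me the assay can detect activation. Each candidate then gets four pH-matched conditions: no addition, protein only, 1 mM chelator only, and both.

Removing EDTA leaves trace zinc available, so a hit will not prove binding. For that claim I want a preserved response in the weak zinc binder H140A, an altered response in S3–S4 loop mutants, and single-molecule colocalization that an unrelated protein of similar mass fails to show.

I must not assume the same masking in sperm, where chelator has a much smaller effect and albumin still works. Why chelators shift gating is not established, so I will rerun all four conditions there.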